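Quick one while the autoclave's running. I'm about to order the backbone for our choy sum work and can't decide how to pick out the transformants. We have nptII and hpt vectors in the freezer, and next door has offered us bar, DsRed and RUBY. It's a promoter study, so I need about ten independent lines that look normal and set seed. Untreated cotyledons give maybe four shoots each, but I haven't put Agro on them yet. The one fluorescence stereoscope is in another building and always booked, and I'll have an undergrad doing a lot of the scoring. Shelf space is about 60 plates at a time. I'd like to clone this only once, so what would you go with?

I'd go with hpt. Hygromycin generally lets through fewer escapes than kanamycin, which matters with 60 plates, and your undergrad can score growing versus dead shoots by eye, followed by rooting on selection and PCR.

Check what drives it first. The 35S enhancer in many hpt vectors can alter a neighbouring promoter's expression, so use a nos-driven marker, as far from your promoter as possible. If only your nptII vector offers that, I'd take it and accept more PCR screening.

RUBY is easy to score and lets you skip antibiotic selection, which suppresses regeneration, but heavy pigment can compromise growth and obscure your reporter. DsRed needs the microscope you can't get. Bar is handy for spraying progeny in soil, but offers little advantage at the regeneration stage.

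Before cloning, put cotyledons on 0, 2.5, 5, 10 and 15 mg/L hygromycin, two plates each, and choose the lowest dose that stops shoots by three to four weeks. Include some inoculated with the empty vector, because four shoots per cotyledon may drop sharply after Agro. Give them five to seven days on timentin alone before selection. If they brown even at low doses, try nptII at 10–25 mg/L kanamycin. If they shoot poorly even without selection, test higher NAA, since infected tissue can need more. You could also try 50 µM tenoxicam in the germination medium only, to dampen defences. It can help Chinese cabbage but may not help choy sum, so include a solvent control.

At ten explants per plate and a provisional 1–2% efficiency, budget for two or three full rounds. Aim for fifteen lines, counting one per explant, to end up with ten normal, fertile ones.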